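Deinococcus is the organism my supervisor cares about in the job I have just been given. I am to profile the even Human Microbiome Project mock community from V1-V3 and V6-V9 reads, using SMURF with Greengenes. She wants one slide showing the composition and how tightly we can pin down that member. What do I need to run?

The usual single joint run would hide any resolution lost by combining regions. In this mock, joint reconstruction helps on average, but roughly 40% of species are resolved better by their better region alone.

So I will also run each region separately, with identical reads, references and filters, and calculate exp(Shannon entropy) across all Deinococcus candidates each time. Should either region score below the joint run, I will keep both lists pending Sanger sequencing. The slide will show the joint composition, with the three Deinococcus ambiguities beside it.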